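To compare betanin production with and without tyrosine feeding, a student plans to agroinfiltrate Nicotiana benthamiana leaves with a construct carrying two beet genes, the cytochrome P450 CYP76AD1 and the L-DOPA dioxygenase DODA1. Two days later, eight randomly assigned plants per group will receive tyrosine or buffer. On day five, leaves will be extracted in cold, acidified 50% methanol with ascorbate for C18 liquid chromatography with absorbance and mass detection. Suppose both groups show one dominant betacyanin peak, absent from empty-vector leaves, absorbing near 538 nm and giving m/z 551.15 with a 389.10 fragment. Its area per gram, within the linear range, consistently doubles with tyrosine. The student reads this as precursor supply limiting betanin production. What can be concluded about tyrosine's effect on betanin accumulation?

Let's see whether the doubling holds up first. The plants were randomised, the controls got buffer, the detector isn't saturated, and cold extraction with ascorbate should limit pigment loss. Could water loss inflate the area per gram? The leaves would have to lose half their fresh weight, which would be obvious. So the increase looks real.

Now follow the tyrosine. CYP76AD1 makes L-DOPA and cyclo-DOPA, DODA1 makes betalamic acid, and condensation gives betanidin, at m/z 389. The peak at 551 is 162 heavier, so it carries one hexose. But neither beet enzyme adds sugar. The leaf must be doing that, and its capacity evidently wasn't exhausted in the controls, since the product could still double.

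Where does the host put the sugar, though? Betanin is specifically the 5-O-glucoside. The 6-O-glucoside, gomphrenin I, has the same mass, gives the same fragment and absorbs within a few nanometres, a gap small enough for solvent effects to blur. The epimer isobetanin matches too. The empty-vector leaves can't help, because they make none of these, and one dominant peak only suggests that one product is favoured. It may well be betanin, but nothing measured distinguishes it. C18 can separate these isomers, provided there's a reference to compare against.

So tyrosine feeding doubles the accumulation of a betanidin hexoside, consistent with precursor supply limiting that pigment under these conditions, but an effect on betanin itself isn't yet established. I'd co-inject an existing extract with authentic betanin or red beet extract, using a gradient shallow enough to resolve the isomers, and call it betanin only if the peaks coincide.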